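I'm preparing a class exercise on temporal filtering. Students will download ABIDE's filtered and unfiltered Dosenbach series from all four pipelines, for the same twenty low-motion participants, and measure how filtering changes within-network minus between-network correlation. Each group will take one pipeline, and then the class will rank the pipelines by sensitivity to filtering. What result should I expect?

Head motion is the usual worry, but your participants move little and are the same in every arm.

I'd pay more attention to the fact that the experimental manipulation was performed by someone else, and reaches you only as a folder name. If it was never applied, you compare a thing with itself, and the null result looks like robustness.

That awaits your NIAK group. Its two ABIDE variants are identical, and nobody has established why. The other three groups have real band-passed data, and will probably see a slight rise in contrast. The class would wrongly decide that NIAK's design makes it immune to filtering.

Have every group begin by computing the maximum absolute difference between variants for each participant. Then have them plot spectra, using the site's repetition time, to see whether identical files are both filtered or both unfiltered. They should judge by attenuation above 0.1 Hz, since drift removal also suppresses the low end. Finally, give everyone the same 0.01–0.1 Hz filter for the unfiltered series, and rank only the differences that persist.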